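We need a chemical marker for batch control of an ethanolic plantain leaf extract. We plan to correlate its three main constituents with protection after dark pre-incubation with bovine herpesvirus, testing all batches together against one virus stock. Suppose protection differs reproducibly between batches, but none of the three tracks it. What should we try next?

Drifting virus titre would be the obvious suspect, but testing together with one stock removes it. Notice instead that your markers were chosen for being plentiful. A mixture's activity may reside in something a thousand times scarcer, which varies independently of them.

For a leaf extract, I'd look at pheophorbide A, left by chlorophyll degradation. Working down your list of large peaks could miss it and leave you blaming synergy.

Mere traces can carry an extract's whole effect on an enveloped virus, dark incubation notwithstanding. This hasn't held uniformly across labs, so verify it with your virus. Assay every batch by HPLC at 650 nm against an authentic standard, and obtain three independent curves for the pure pigment with your cells and lighting. Predict protection from dose times mass fraction, using non-toxic doses below saturation. If measurement and prediction agree within error, the pigment is your candidate marker. If some batches protect significantly better than predicted, fractionate those first to seek another.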